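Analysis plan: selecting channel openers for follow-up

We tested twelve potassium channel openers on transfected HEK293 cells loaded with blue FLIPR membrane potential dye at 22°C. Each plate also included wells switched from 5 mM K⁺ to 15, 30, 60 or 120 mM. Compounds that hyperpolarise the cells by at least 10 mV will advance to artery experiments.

We will fit a Nernst calibration, regressing background-subtracted ln(F/F0) on ln(K/5) above 10 mM with an intercept. The slope, |z|, is the dye's apparent charge magnitude, and ΔV = (25.4 mV/|z|) × ln(F/F0). Limited evidence suggests accuracy can reach about 10%, provided K⁺ dominates the potential, which even HEK cells do not guarantee.

We expect z near −0.7. Magnitudes of 1 or more suggest underestimated changes, as Goldman-Hodgkin-Katz calculations with assumed permeabilities can produce. Magnitudes well below 0.6 will require electrical verification before compounds advance, because sub-Nernst depolarisation can inflate estimates twofold or more.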